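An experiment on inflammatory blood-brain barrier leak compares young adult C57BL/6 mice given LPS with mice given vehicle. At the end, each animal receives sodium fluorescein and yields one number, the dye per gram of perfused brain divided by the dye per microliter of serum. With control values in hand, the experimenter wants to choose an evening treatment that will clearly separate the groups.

Only survivors yield a number. A useful dose must therefore exceed the threshold for leak, L, while staying below that for deaths, D. For one injection, L lies above roughly 3 mg/kg and D at or below 5 mg/kg, so nothing guarantees that L < D.

Hence vary the schedule. Inject 2 mg/kg intraperitoneally two nights running, an hour after dark onset, and assay 24 hours after finishing. Expect reproducible leak with minimal mortality. These amounts are empirical and replication is mixed, so test survival and separation on a small scale first.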